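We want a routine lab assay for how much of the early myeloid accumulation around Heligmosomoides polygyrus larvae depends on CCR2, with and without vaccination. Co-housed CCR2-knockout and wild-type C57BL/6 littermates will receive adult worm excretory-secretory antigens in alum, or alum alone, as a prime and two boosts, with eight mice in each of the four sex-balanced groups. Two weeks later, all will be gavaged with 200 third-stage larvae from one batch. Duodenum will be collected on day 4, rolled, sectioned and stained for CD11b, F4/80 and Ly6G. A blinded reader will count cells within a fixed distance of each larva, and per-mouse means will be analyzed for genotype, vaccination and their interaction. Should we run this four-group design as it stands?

The first consideration is whether there will be comparable larvae to score. On day 4 they should be embedded in the duodenal wall, several days before returning to the lumen. Vaccination could alter their number, but a 200-larva challenge should leave multiple profiles per roll, and counting around each larva separates local accumulation from total burden. Per-mouse means correctly avoid treating larvae as independent replicates.

A second concern is that CCR2 deficiency impairs monocyte release from marrow and could also affect the response to immunization. This would undermine a claim specifically about entry into tissue. The stated question, however, is overall dependence on CCR2, which includes both routes. Alum-only groups account for the adjuvant, and co-housed, sex-balanced littermates limit background and microbiota differences.

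The staining panel deserves closer attention. Eosinophils express CD11b and F4/80 and can accumulate without CCR2, so F4/80-positive, Ly6G-negative cells cannot all be called macrophages. That would matter for a macrophage-specific endpoint. Eosinophils are nevertheless myeloid cells, and any that persist in knockouts properly belong to the CCR2-independent part of the accumulation. The same holds for neutrophils, which Ly6G will distinguish. Resident cells will contribute to the counts too, but the fixed distance and blinded reader keep that measurement consistent across groups.

Finally, eight mice per group will estimate the interaction less precisely than either main effect. A large CCR2 contribution should be detectable, while a subtle change with vaccination may remain unresolved. That is reasonable for a routine assay intended to measure substantial differences.

None of these concerns defeats the comparison being proposed. The four-group design should be run as it stands.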